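I could easily have mistaken lost lectin binding for complete conversion in my reading on plant sugar engineering. Adding fucose stops this sugar-binding protein from recognizing chains ending in GalNAc, but chains lacking GalNAc don't bind either.

Sludge tests invite a similar slip. All the dissolved carbon that disappears is scored as biodegraded, although some polymer fragments probably just stick to sludge or glass. In both cases, several things feed a number attributed to one.

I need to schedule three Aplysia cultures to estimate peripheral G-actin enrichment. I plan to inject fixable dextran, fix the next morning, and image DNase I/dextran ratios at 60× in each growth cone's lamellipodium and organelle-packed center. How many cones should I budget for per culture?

My stain is another pooled total, and replication won't remove its unwanted contributors. My equivalents of the GalNAc-free chains and stranded carbon are filament pointed ends and mitochondria, which also bind DNase I. The sparse Aplysia evidence puts this residual highest centrally, so more cones would probably just sharpen an underestimate.

I'll therefore budget two sister groups of about a dozen cones per culture. One gets fixed first. The other gets 3–5 minutes alive in 1% Triton with cytoskeletal stabilizers, then a wash and fixation. After identical staining, I'll report each region's extracted-to-total DNase I fraction alongside enrichment, leaving dextran out of that fraction because extraction removes it.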